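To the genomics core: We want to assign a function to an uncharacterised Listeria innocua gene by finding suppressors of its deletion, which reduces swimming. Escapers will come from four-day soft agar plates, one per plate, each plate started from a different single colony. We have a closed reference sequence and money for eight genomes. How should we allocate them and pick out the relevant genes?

Reply: The usual fear is paying to sequence siblings, but your separate founding colonies take care of that. What concerns us is that normal cells also have something to gain from this selection. Wherever that is so, independent lines can converge on a gene simply because they all faced the same conditions.

At a colony's advancing edge, any faster spreader benefits, and motile wild-type Listeria can pick up mutations there within days. A gene altered in all your escapers might thus reflect adaptation to soft agar, and you would be annotating your unknown gene by a partner it never had.

We suggest sequencing the two unselected parents, four escapers, and two independent wild-type edge isolates. Give the wild type the same medium, temperature, lighting, four days and purification, since a freezer stock cannot show what the plates select. We will remove parental variants, include large deletions, and compare the backgrounds gene by gene, because the exact substitutions may differ. Shared genes will be flagged as probable assay adaptations. Your clue to function should come from whichever operon or pathway collects the remaining escaper mutations, even if no gene in it is hit twice.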